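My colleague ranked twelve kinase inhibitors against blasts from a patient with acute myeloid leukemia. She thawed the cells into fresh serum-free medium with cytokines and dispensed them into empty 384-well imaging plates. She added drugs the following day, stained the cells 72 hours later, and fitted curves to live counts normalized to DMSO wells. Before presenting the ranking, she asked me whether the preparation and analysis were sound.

Her approach is appropriate. Fresh serum-free medium becomes a concern when primary leukemia cells are placed on a mesenchymal stromal monolayer. That layer can peel away and gather the blasts into uncountable clumps, which is why such cocultures benefit from suspending the blasts in stroma-conditioned medium. She dispensed into empty plates, so there was no feeder layer to detach and no reason to add that step.

The ordinary checks are enough. She should confirm that the DMSO wells retained plenty of live cells, that replicates agree, and that the software outlines individual nuclei correctly. Each treated count should be divided by the mean DMSO count from the same plate, as she has done. She can then rank the fitted half-maximal concentrations, showing their uncertainty and each drug's maximum effect. An inhibitor that never reaches half inhibition should be reported as such, without extrapolation.

If those checks pass, she can present the ranking as this sample's response in cytokine-supported monoculture. The preparation gives her no reason to repeat it.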